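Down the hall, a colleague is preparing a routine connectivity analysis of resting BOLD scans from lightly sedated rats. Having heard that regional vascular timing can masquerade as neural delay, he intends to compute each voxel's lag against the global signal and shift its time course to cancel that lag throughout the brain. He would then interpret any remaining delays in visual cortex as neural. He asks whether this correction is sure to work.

No. The shift is untested, and it could insert blood arrival delays that the neural signals never had.

His concern is reasonable. In healthy young humans, simultaneous stimulation of visual cortex gives a lag pattern similar to the resting one, and global signal regression can't be relied on to clear it. For sedated rats, he should assume that vascular response timing could contribute by an unknown amount. Results also differ between labs, so he must check in his own animals.

Under the same sedation, he should deliver wide-field visual stimulation in blocks, starting with ten cycles of 6 s on and 24 s off. He should map lags against the activated region's mean, center that map and the resting one within the region, and compare their patterns and sizes. Similar human maps correlate at roughly 0.6.

I recommend dropping the brain-wide shift. He should try it only where the two maps agree in pattern and size, leave all other voxels unshifted, and report both versions with the remaining delays described as BOLD lags.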